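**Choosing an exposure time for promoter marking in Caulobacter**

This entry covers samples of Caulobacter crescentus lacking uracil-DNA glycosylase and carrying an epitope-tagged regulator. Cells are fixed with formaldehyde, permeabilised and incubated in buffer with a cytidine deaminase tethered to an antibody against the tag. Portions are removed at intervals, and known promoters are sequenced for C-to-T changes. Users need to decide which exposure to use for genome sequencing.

1. **Choose the longest exposure that keeps targets well above background.** Edits accumulate in this preparation. An early peak followed by loss is a concern in dividing cultures, where edited cells are probably outgrown. Fixed cells cannot divide, so that competition is absent.
2. **Measure background at matching times.** Include an untagged strain and untethered deaminase, because nonspecific editing also increases with exposure.
3. **Reverse the crosslinks and amplify with a polymerase that accepts uracil.** No replication has converted the edited bases to thymine. Process an enzyme-free sample too, since fixation can itself introduce sequence artefacts.
4. **Fit the usual saturation curve.** For the most edited base in each promoter, use f = A(1 − exp(−kt)), with plateau A and rate k. A time of 3/k gives about 95% of the plateau, so further waiting adds little.
5. **Sequence three independent preparations at the chosen time.** Retaining shared sites that exceed the controls removes most sporadic changes.
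6. **Test new sites with a binding assay.** Editing also depends on access to single-stranded DNA, so its level does not measure affinity.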